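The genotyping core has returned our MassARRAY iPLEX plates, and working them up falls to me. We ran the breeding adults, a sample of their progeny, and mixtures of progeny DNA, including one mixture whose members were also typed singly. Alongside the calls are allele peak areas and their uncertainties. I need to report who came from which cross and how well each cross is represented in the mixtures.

What would a plain area ratio do? A true AA sample with a peak of 8 and a stray B area of 1 would look about a tenth B. Such stray areas are common and hurt weak assays most. The uncertainty column offers a remedy, because taking it off each area can pull homozygotes together while leaving heterozygotes nearly where they were.

1. I'll start with that subtraction in every sample, mixtures included, calling the reduced A area x and the reduced B area y.
2. I'll discard assays where x + y falls short of roughly 3, adjusting the limit by looking at no-calls and retaining those with decent signal. Surviving negatives become zero.
3. Working in radians, I'll compute p = atan2(y, x)/(π/2), although a simple ratio might serve equally well.
4. From all called individuals I'll get each genotype's mean and standard deviation per SNP. Before-and-after plots of sqrt(x² + y²) against p will show whether subtraction helped. Clean panels may gain little, and better downstream accuracy is unproven.
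5. Each individual's three normal densities, divided by their sum, become its genotype probabilities.
6. Mixtures need three anchors, because a homozygote mean can sit near 0.75 and recentring heterozygotes won't repair that. I'll map the AA, AB and BB means to 0, 0.5 and 1, join them with straight lines and clamp anything outside.
7. I'll regress those frequencies on each cross's parental mean frequencies by nonnegative least squares, weighting SNPs by the squared Welch t between the clusters flanking the mixture. Rescaled to total one, the coefficients give approximate contributions.

Before reporting, I want the mixture with known members to match their genotypes, particularly at rare alleles, whose faint peaks subtraction could wipe out. I also want a second parentage run allowing 1% genotype error, as narrow clusters punish a single mismatch heavily. Neither run is automatically right, but complete peak loss in heterozygotes would favour allowing error.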